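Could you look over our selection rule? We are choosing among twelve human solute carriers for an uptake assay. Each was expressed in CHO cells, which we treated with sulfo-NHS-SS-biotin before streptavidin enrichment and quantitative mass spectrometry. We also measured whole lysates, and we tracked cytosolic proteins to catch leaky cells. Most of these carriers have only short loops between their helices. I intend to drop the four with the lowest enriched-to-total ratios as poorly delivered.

Keep those four for now. The spectrometer sees what the beads captured, and capture requires reactive extracellular amines. A carrier lacking them can look intracellular while sitting at the surface, and neither your lysates nor your leakage controls would warn you.

Examine a model of each expressed construct, ignoring outer lysines that are buried, salt-bridged or against the membrane. Rely on enrichment only where exposed lysines remain and a known surface-localized version is recovered far better than an ER-retained version.

Move the others to a confocal microscope. Coexpress mCherry fusions with EGFP-CAAX, including surface and retained controls, and choose cells blind under fixed acquisition and threshold rules. Score each cell by its thresholded Manders coefficient: EGFP intensity in pixels passing both thresholds, divided by all EGFP intensity passing its own. Compare means from independent transfections, bearing in mind that fine ranking is unvalidated.

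Overlap cannot establish insertion, so blot isolated plasma membranes too, normalizing to Na/K-ATPase and checking an ER marker and the retained control. Keep any carrier that both tests support.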